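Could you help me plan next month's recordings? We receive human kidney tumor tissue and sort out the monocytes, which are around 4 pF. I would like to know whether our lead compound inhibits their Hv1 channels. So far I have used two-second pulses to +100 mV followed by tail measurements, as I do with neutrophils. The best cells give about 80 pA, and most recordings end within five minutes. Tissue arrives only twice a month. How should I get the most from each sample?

The biggest gain will come from dropping the tail requirement. At your amplitudes, residual leak biases reversal toward zero, and you would discard real Hv1 recordings. The long pulses may be costing you cells too. I would proceed as follows.

1. Prepare strongly buffered solutions with impermeant ions, at pH 6.2 for the pipette and 7.4 for the bath.
2. Hold at −80 mV. Every 10–15 seconds, sweep from −60 to +150 mV in two seconds, so that strong depolarization is brief.
3. Fit I = aV + b between −60 and −30 mV in each sweep, and subtract it from the whole trace. Make sure that stretch is straight and below threshold. Even a 2 GΩ seal contributes about 70 pA at +145 mV, nearly as much as your signal.
4. Average the corrected current near +145 mV across two or three stable sweeps.
5. Pass through bath pH 6.4, 6.2 and 5.7, then return. Look for a reversible decline, with threshold rising about 40 mV per unit from around −15 mV. Save step families for precise thresholds.
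6. Back at pH 7.4, apply one or two concentrations of your compound. Report plateau I(drug)/I(baseline) against vehicle cells followed for the same time.
7. End with 200 µM ClGBI, which should remove about 75% of uninhibited current, as your vehicle cells can show. Its washout is slow, and block alone does not establish identity.

Keep cells whose leak and baseline are steady, whose current clearly exceeds subtraction error and whose pH response reverses. Derive the cutoffs from pilot noise and drift.

Measure reversal in granulocytes from the same tissue or in transfected cells, and check there whether the compound changes internal pH. That support is indirect. Slowed or shifted gating can also look like block on a ramp, so use steps wherever cells allow. My numbers come from one mouse model, so check them in your first sample.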